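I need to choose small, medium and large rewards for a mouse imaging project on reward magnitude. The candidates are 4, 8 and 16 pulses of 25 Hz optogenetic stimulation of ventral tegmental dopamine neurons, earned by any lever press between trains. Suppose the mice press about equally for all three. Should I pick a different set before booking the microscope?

Most people would try longer trains, but change the schedule first. Mice press similarly for your three when the lever re-arms instantly. Ignoring presses for 1 s after each train ends grades their responding, with 16 pulses highest.

Labs get differing results, so compare 4 and 16 pulses within mice, with and without that second, counterbalancing order. Look for a widening gap in press rates outside stimulation. Also pilot ratios averaging 5–10 presses, which separate frequencies in rats but remain unproven for duration.

Choose your imaging rewards from that calibration.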